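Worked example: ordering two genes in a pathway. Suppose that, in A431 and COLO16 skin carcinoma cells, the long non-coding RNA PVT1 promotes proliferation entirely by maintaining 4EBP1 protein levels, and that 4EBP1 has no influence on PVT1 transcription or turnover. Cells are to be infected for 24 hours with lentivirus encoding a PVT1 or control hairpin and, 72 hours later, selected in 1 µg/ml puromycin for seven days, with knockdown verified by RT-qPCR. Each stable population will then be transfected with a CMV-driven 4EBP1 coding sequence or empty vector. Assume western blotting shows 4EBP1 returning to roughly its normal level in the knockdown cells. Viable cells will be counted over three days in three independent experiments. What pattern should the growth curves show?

Before reading a rescue as pathway order, you need to consider whether the second construct could simply bring PVT1 back. It would have to soak up the hairpin, silence its expression or raise PVT1 production. The 4EBP1 coding sequence shouldn't contain the PVT1 target site, the hairpin is stably integrated, and you have stipulated that 4EBP1 doesn't affect PVT1 transcription or turnover. General transfection effects are shared by the empty vector. I see no credible route to substantial PVT1 recovery, and RT-qPCR on the final samples would confirm that easily.

The other question is whether a normal band on the blot means normal 4EBP1 in each cell. Transient transfection is uneven, so some cells may get none while others get enough to inhibit cap-dependent translation through eIF4E. If only a minority were transfected, rescue could be clearly incomplete despite a reassuring blot. With reasonable efficiency, this should only trim its size, and three days is within the usual window of plasmid expression.

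In both A431 and COLO16, you should therefore see control-hairpin cells with empty vector growing normally, and PVT1-knockdown cells with empty vector growing more slowly, with the gap widening over the three days. Knockdown cells given 4EBP1 should return to, or close to, the control curve while their PVT1 remains low. Control-hairpin cells given 4EBP1 will probably stay near the control curve, although your premises don't fix the effect of raising the protein above normal. Restored growth despite continued PVT1 knockdown is the pattern expected when 4EBP1 acts downstream of PVT1.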